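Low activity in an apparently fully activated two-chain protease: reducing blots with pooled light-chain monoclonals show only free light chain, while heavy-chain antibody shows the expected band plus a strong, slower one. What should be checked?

Check whether the slower band is uncleaved zymogen, which would explain the low activity. The light-chain monoclonals may all require cleavage to bind, even when pooled.

1. Run known zymogen alongside, using fresh reducing agent to exclude incomplete reduction. If it matches the slower band and the pool misses it, the pool cannot establish complete activation.

2. Run a time course with fresh activator, including an activator-only control. The band should fade as activity rises. Follow conversion with Coomassie or the heavy-chain antibody.

3. If the band persists or differs in size from zymogen, identify it by mass spectrometry. A covalent serpin complex is the main alternative if the heavy chain is catalytic, and requires removing the inhibitor before activation.

If activity stays low after full conversion, titrate active sites and check cofactors.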